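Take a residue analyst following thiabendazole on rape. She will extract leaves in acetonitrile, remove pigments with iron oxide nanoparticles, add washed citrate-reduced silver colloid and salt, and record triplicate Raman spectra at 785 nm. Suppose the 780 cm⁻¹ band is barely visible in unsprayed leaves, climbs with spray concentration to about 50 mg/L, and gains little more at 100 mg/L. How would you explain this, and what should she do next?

We notice first that the band is barely visible in unsprayed leaves. Citrate-reduced silver can give bands of its own, but those extracts receive the same colloid and salt, so its contribution at 780 cm⁻¹ must be small, and it would not grow with spray concentration. We can therefore assign the rising band to thiabendazole. The plateau most likely reflects filling of the enhancing sites on the silver, after which extra pesticide adds little signal. Next we would have her build a matrix-matched calibration over the rising range, dilute extracts near the plateau with blank extract and remeasure them, and use spiked-leaf recoveries to report residues in mg/kg.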